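An extra band on a DNA gel, dear colleague, can throw off every position counted after it. Footprinting reactions meant to cut at guanine and adenine also cut at aminoallyl-dU, a thymine substitute, and nobody knows why. The pattern is worth remembering: a treatment trusted to be selective finds another target, and its products get misread.

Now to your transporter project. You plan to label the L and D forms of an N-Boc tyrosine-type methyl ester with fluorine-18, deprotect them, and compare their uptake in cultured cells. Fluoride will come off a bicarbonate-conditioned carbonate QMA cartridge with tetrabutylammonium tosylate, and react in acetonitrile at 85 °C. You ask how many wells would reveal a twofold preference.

Before counting wells, notice that you too are trusting a reactive step to touch one site. The chemistry differs, but your second target is the alpha proton, whose removal by base probably lets the stereocenter flip. Worse, your unwanted product has no extra band on an ordinary HPLC column. Both tracers will be nearly racemic, so you would underestimate the preference however many wells you used.

Tosylate sounds safely neutral, but it displaces basic anions from the resin, and bicarbonate conditioning makes the aqueous eluate more basic than a water rinse does. Expect only about 20% enantiomeric excess, hardly better than with hydroxide. Protection appears to matter far more, so order both precursors as N-trityl tert-butyl esters, which can exceed 99%. Rinse the cartridge with 2 mL of water only. Then check each precursor and product on a chiral column that resolves the racemate, and size the experiment from a pilot with those verified tracers.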